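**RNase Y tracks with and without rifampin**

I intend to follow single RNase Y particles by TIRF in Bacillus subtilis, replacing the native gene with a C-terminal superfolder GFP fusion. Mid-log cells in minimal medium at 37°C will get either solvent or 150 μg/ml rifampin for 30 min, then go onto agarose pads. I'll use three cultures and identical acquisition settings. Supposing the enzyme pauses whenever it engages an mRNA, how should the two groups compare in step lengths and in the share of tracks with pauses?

I'd expect 30 minutes of rifampin to remove most mRNA, since initiation stops and most messages last only minutes. That leaves far fewer opportunities to pause.

Could the tag disable the enzyme? It is the only copy, and losing RNase Y markedly impairs growth and morphology, so a serious defect should be obvious against the parent. A mild one would probably change the contrast's size rather than its direction.

What wouldn't cancel? Rifampin also stops new protein synthesis and may change particle size and brightness. Larger assemblies could move more slowly, but membrane diffusion depends fairly weakly on size, so reversing the effect of losing real pauses would take substantial clustering. I'd compare particles of similar brightness and tracks of equal length, because faster particles leave the TIRF field sooner and have fewer chances to register a pause. I'd also keep drug or solvent in the pads.

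Under your supposition, rifampin should give a smaller share of tracks with pauses and longer steps on average, mainly through loss of the near-zero steps. Steps between pauses should change much less. Some apparent pauses will remain from residual RNA and chance stretches of slow diffusion.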